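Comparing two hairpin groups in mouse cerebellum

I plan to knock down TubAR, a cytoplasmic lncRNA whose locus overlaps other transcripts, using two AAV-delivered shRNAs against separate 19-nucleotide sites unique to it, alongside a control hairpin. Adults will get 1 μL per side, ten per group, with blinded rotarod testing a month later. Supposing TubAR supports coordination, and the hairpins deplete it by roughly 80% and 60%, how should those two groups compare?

I'll start with what is left in the cells: about 20% of normal TubAR with one hairpin and 40% with the other, a twofold difference. AAV expression builds over roughly one to three weeks, and RNA turnover usually takes hours to days, so a month should be enough to reach those levels.

Could the overlapping transcripts be responsible for a deficit? Hairpins act mainly on cytoplasmic RNA through sequence pairing, leaving the DNA and its transcription essentially intact. Both sites are unique to TubAR, and a cytoplasmic lncRNA is a poor candidate for regulating its neighbours locally. For this to mislead me, two different sequences would both have to disturb a neighbour enough to impair movement, which seems unlikely.

I also wonder about saturation, since heavily expressed hairpins can compete with microRNAs for export and Argonaute, harming cerebellar neurons. That depends on titre, but a dose-matched control hairpin carries a similar burden. Sequence-specific toxicity could affect one group, but is unlikely to produce the same deficit with both hairpins.

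Then there is the size of the behavioural response. Each microlitre will probably reach several cubic millimetres of a cerebellum of roughly 50, so I expect partial impairment, with room for the groups to differ. If rotarod latency varies by roughly 25% between mice, ten per group gives a standard error on a difference of about 11%. I could therefore reliably detect a gap of around 30%, but might miss one of 10 to 15%.

I expect both knockdown groups to fall sooner than controls, with the 80% group more impaired and the 60% group intermediate. The deficits needn't follow a 4:3 ratio, because the response may have a threshold or plateau, and the two groups may not separate statistically. Deficits with both hairpins, tending in that order, would support a role for TubAR in coordination.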